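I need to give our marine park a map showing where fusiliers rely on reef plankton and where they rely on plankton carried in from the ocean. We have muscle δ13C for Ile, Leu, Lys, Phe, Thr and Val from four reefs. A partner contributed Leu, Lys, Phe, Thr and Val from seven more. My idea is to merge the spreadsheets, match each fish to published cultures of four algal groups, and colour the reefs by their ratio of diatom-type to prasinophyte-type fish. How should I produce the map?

Your colour scale depends on isoleucine, which the merge would discard. Diatom and prasinophyte cultures overlap on your partner's five amino acids, so the ratio could be largely noise at all eleven reefs. Omitting lysine leaves both groups distinct, along with dinoflagellates and raphidophytes, but omitting Ile removes the very contrast you want to map.

1. Request Ile from your partner. It may survive in the raw chromatograms, or stored muscle could be rerun. This will do more for the map than any later step.

2. Prepare a six-compound and a five-compound version of the culture table. In each, calculate centred value = δ13C − that sample's mean over that panel. Then drop one column, which loses nothing because the centred values sum to zero.

3. Fit a linear discriminant analysis to each version and tabulate leave-one-out predictions against true groups. Look specifically at diatoms called prasinophytes and the reverse. Overall accuracy can mask these errors, and their rate needs measuring because the overlap is documented for only one library.

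4. Assign fish only with a panel that resolves the pair, centring them exactly as you did the cultures. Where it does not, report a pooled source and leave the ratio blank.

5. Check how far each fish lies from the source clusters. Even a fish supported by something absent from the library, such as cyanobacteria, receives a label.

6. For reefs lacking Ile, compare individual centred values. Higher Phe with lower Thr and Lys suggests reef feeding, though you should confirm that locally.

7. To map habitat use more directly, train and cross-validate on consumers of known feeding habitat, adding Phe and Lys δ13C's nitrogen counterparts, their δ15N values. Keep carbon in the model, since reef and deep feeding can both raise δ15N.

If the final map uses algal labels, its legend should describe resemblance to cultures, without implying percentages of diet.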